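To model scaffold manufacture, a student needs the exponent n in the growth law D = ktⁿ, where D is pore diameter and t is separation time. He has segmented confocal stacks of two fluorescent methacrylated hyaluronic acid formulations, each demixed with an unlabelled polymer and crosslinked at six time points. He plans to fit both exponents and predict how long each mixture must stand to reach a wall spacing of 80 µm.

Check for matrix droplets within the pores, and count any as pore space before fitting.

**1. Why could droplets change the predicted waiting time?**

Distance-based sizing mistakes them for walls, even in flawless masks. A central droplet of diameter d reduces the inscribed diameter to (D − d)/2. If droplets appear late in one mixture, its exponent falls and the predicted wait becomes too long.

**2. How should he obtain D?**

He should retain the depth-corrected originals for phase fractions and label matrix components in 3D, which spares struts. After reviewing boundary objects, he should reassign enclosed islands in copies and record their volume fraction. Calibrated mean local thickness then supplies a volume-weighted D for every stack. The slope of log D against log t gives n, which he should compare before and after reassignment.

**3. When can he trust the fit?**

The correction has little experimental backing, so it must track manual wall-to-wall measurements, allowing for the offset in droplet-free stacks. Inseparable droplets require declared manual values. Pores exceeding the stack depth require deeper images or in-plane widths at every time.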